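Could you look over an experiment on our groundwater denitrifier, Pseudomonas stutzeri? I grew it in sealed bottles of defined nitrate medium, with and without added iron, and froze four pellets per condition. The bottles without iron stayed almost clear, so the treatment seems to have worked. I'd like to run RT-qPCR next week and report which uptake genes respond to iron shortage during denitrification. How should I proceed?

Those pellets could lead you to call inducible genes unresponsive. In nitrate-respiring P. aeruginosa, omitting iron nearly stops growth yet barely induces the starvation markers PrrF and pvdS, possibly because the cells are too deprived to respond. Adding the Fe(II)-binding protein calprotectin to iron-replete medium permits growth and strongly induces both. Your clear bottles therefore prove no response.

Run a pilot first. Prepare anoxic medium with 10 mM nitrate, 5 µM Fe(II), your other trace metals, and 1 mM calcium, which the protein needs for tight binding. Add 0, 10, or 20 µM calprotectin, matching buffer volumes. Inoculate from a metal-replete preculture at OD600 0.05, and sample at about 8 hours, adjusting for your strain's growth rate. Choose the lowest dose that induces its PrrF homolog or feoB while viable counts still rise. Monitor zinc and manganese uptake genes too, since calprotectin also binds those metals.

Results differ among laboratories, and transfer to your species is uncertain, so include an omission bottle and compare induction yourself.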